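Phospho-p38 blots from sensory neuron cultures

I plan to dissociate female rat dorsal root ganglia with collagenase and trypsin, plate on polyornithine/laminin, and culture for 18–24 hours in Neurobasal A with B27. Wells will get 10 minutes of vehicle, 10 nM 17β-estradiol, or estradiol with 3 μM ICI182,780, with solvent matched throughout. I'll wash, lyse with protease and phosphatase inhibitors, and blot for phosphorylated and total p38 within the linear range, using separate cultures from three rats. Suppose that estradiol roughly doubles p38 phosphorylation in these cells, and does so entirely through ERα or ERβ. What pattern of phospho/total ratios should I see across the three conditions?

I start with what ICI182,780 must do for this comparison to work: block the receptor's rapid signal while leaving p38 alone itself. Its reputation as a pure antagonist comes largely from transcription and growth in breast cancer cells and uterus. There it disrupts receptor dimerisation and nuclear function and promotes receptor degradation. Those actions need not silence a kinase response that starts outside the nucleus and is measured after ten minutes.

Do sensory neurons provide the inert background the method relies on? I doubt it. In neurons, ICI182,780 can mimic estradiol's rapid kinase signalling, so occupying ERα or ERβ need not switch this output off. It also activates GPER, which dorsal root ganglion neurons express. The supposition that estradiol acts entirely through ERα or ERβ makes the GPER route less compelling, but it says nothing about what the drug does at those receptors, or elsewhere at 3 μM.

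How much activity would matter? The 300-fold excess should be ample for competition, but the whole response is only twofold. If the drug alone raised phosphorylation to roughly 1.5 times baseline, complete displacement of estradiol would look like half inhibition. At twofold, it would look like no inhibition. Effects of that size are plausible here, and these three conditions cannot separate them from failed blockade.

I would therefore expect vehicle at 1, estradiol near 2, and the combination probably still elevated, perhaps near estradiol alone, although its actual level needs testing. That pattern would not exclude ERα or ERβ. I would add ICI182,780 alone and compare the combination against it, since estradiol should add nothing if its receptors are blocked, provided p38 can still respond. I would then check receptor identity with the selective agonists PPT and DPN, plus a chemically different antagonist, also tested alone.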